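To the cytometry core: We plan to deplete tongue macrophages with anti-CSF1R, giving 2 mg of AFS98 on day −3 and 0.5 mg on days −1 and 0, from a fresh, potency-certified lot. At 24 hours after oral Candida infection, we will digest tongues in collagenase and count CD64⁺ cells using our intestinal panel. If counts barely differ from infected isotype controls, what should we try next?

Most people would suspect inactive antibody, which your certified lot makes unlikely. Notice instead that both treatment and readout rely on definitions brought from another tissue. A definition excludes only the alternatives present where it was checked. Primers thought specific to one diatom genus, for instance, pick up a second genus in Arctic seawater and inflate the species count.

Your CD64 gate can likewise admit the tongue's Langerin⁺ dendritic cells, which stain brightly for it. A pooled count would hide which population had responded, and you might abandon a treatment that had worked.

In the acutely infected tongue, this course removes most Langerin⁺ dendritic cells and leaves Langerin⁻ macrophage-like cells at roughly control numbers. The pattern has no known explanation and rests on little work, but we would look for it before raising the dose.

Routine digestion can miss the epithelial cells of interest. Trim off the muscle, mince, and digest for 45 minutes at 37°C in 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I, with no density gradient afterwards. Bring us samples with counting beads, and we will split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b. Include Ly6C and CCR2, since arriving monocytes could conceal a loss of residents. Judge the antibody by whether Langerin⁺ cells disappear, and don't describe the mice as macrophage-depleted on that basis.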